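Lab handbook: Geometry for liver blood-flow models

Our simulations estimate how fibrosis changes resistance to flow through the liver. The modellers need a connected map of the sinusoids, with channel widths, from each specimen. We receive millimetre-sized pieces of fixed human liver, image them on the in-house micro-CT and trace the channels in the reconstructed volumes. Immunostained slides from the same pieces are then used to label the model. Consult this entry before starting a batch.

Sinusoids are traceable only when their contents differ enough in density from the surrounding tissue.

1. Pilot narrow, unstained paraffin cores using long scans, drift correction and phase retrieval, because wax can suffice.
2. Verify against matching sections, because liver is tricky and laboratories' results disagree.
3. If channels are untraceable, freeze-dry fixed, unstained pieces, because air roughly triples the density step.
4. Rehydrate and embed after scanning, since H&E and validated immunostains remain possible.
5. Measure shrinkage and validate widths before calculating resistance, because lengths can fall to two-thirds (about 30% by volume) despite largely preserved architecture.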